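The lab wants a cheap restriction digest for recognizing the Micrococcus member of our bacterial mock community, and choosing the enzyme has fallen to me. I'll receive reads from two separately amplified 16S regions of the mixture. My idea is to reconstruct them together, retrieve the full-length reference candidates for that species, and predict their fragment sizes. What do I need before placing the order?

The detail that matters is that my candidates will come from a joint fit of two regions. In a mock community, that fit sharpens identification on average but leaves a substantial minority of species less resolved than their better region does. If Micrococcus is among them, I could reject a useful enzyme because of candidates that only the joint run proposes.

So I'll also reconstruct each region alone, with the same reads, references and filtering. For each run, I'll merge groups by species, remove species under 0.1% and renormalize. Then I'll take the target's candidates across all its groups, scale their weights p to one, and compute exp(−Σ p ln p). All three ambiguities will go in my design note, while the joint run supplies the background community.

If the joint value is lowest or tied, I'll predict digests from its list and order accordingly. If one region wins, I can't just adopt its list, since fewer candidates does not mean correct candidates. In that case I'll predict digests for both lists, get a Sanger sequence from our Micrococcus stock, and order the enzyme that suits the confirmed sequence.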